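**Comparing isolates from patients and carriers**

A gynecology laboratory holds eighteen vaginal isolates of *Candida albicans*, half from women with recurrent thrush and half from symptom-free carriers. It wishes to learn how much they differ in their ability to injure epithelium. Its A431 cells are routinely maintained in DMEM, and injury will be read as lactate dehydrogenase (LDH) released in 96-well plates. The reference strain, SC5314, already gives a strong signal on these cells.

The infection should be carried out in RPMI-1640. Injury requires hyphae and their toxin, candidalysin, and in serum-free DMEM most vaginal isolates get no further than short germ tubes. SC5314 is exceptionally filamentous, so its success says little about whether the other strains can be measured.

Seed about 5 × 10⁴ cells per well, grow them to confluence, preferably in RPMI with 10% serum, and withdraw the serum overnight. Change to 100 µL of serum-free, phenol red-free RPMI. Add 100 µL of yeasts in the same medium at one per 100 epithelial cells, which means 5 × 10³ yeasts/mL for 5 × 10⁴ cells. Incubate for 24 hours at 37°C in 5% CO₂, centrifuge gently, and measure supernatant LDH. Calculate from controls on the same plate:

Relative damage (%) = 100 × (isolate − uninfected)/(SC5314 − uninfected).

Values of roughly 10–30% are normal. Because the evidence against DMEM is limited, begin with a few isolates and verify hyphae, healthy uninfected monolayers, and repeatable signals above background. If SC5314 alone responds, question the conditions. Patient symptoms are no substitute for these checks, since they predict damage unreliably.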